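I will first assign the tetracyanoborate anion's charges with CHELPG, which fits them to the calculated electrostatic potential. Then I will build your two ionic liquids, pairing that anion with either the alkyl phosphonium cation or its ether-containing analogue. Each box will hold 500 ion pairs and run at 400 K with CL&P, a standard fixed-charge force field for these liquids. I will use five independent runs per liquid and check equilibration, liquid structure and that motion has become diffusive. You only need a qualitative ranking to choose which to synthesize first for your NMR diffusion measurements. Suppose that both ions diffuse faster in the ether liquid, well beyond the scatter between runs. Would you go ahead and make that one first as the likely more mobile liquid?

Fixed-charge force fields omit electronic polarization, so they tend to make ionic liquids too cohesive and diffusion too slow, often severalfold. That would matter for absolute coefficients, but much of the error is shared by two liquids with the same anion and closely related cations. The unshared part concerns the ether oxygen. Without electronic screening, its attraction to neighboring cation head groups can be exaggerated, which would tend to slow the ether liquid. A result showing that liquid to be faster would therefore probably have emerged despite this bias.

CHELPG determines the charges of buried atoms poorly, and the boron in tetracyanoborate is buried. However, the fit still reproduces the potential outside the anion, which is what neighboring ions experience. The same charges enter both boxes, so this ambiguity is unlikely to reverse a clear difference.

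The simulations run at 400 K, probably above the temperature of the NMR measurements, and rankings can cross if activation energies differ. Ether chains are generally more flexible than alkyl chains and tend to lower the barriers to local rearrangement. A liquid with lower barriers slows less on cooling, so its advantage should persist or widen. Short ether substituents also commonly lower the viscosity of phosphonium liquids, which agrees with the simulated direction.

Sampling is adequately covered by five independent runs and the checks on equilibration and diffusive motion. With 500 ion pairs, the finite-size correction is modest and similar in proportion for both liquids. Faster motion of both ions also points to a more fluid liquid overall, rather than a peculiarity of one cation.

Yes, the ether liquid should be synthesized first, as planned. It is very likely to be the more mobile of the two, and the simulated ranking is strong enough for choosing the order of synthesis.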